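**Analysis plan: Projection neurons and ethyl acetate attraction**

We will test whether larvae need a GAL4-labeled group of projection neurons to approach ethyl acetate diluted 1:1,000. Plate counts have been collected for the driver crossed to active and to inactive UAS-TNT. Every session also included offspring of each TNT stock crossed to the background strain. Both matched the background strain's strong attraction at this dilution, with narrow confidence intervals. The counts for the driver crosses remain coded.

The standard analysis compares active with inactive TNT under one driver, and its weakness is that it credits the neurons with any deficit belonging to the active strain. That matters when larvae carrying active TNT without a driver are poorly attracted at the test dose, which can happen despite backcrossing. Here those larvae responded normally to the same dilution in the same sessions. We will therefore keep the dilution and use the standard comparison.

Each plate will contribute one preference index, (O − S)/(O + S), where O and S count larvae in the odor and solvent zones. We will fit a two-way ANOVA with driver presence and TNT form as factors. The main result will be the difference between the two driver crosses, with a 95% confidence interval. Post-hoc tests must also place the silenced group below the driverless active group already scored.

If both differences hold, we will conclude that output from the labeled neurons is needed for full attraction to ethyl acetate at 1:1,000. We will make no claim about other dilutions.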